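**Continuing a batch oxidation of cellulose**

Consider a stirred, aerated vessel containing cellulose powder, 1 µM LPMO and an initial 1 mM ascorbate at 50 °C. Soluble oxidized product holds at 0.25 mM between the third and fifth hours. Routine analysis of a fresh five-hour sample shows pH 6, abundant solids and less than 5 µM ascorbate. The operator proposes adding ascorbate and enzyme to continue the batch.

A low plateau can mean that the enzyme has become inactive with reductant still available. In that circumstance, enzyme alone can restore production, and additional ascorbate may depress the yield. Here, however, direct analysis shows that the ascorbate is gone. Side reactions consume it too, so exhaustion is compatible with modest product formation.

The operator should therefore proceed, restoring ascorbate to 1 mM and adding 1 µM copper-loaded enzyme to replace any activity lost. Later samples, corrected for the added volume, will show how much further the batch has run.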